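Anyone testing sheep nasal swabs for mycoplasma would assume that undiluted DNA gives the most sensitive PCR. Yet tenfold dilution can reveal more carriers, because the extract also contains an inhibitor, possibly the abundant background DNA.

Likewise, enzymes that detect a sugar polymer from diatoms can give no signal in concentrated culture medium that contains it. Other sulfated polymers, retained during concentration, possibly block the enzymes, which work once the target is purified. In both cases, preparation leaves in something that hampers detection.

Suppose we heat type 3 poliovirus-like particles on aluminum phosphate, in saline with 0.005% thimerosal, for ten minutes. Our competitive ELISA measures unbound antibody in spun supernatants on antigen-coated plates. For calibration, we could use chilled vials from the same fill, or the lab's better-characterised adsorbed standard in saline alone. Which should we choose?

Choose the same fill. Thimerosal stays in the supernatant as those inhibitors stay in their extracts. It lowers maximum signal and alters the slope, probably by affecting coating antigen or antibody. Here, though, weak signal means more antigen, so the saline standard could conceal heat damage. Dilution thins antigen and preservative together, so give the reference the same interference.

1. Hold unstressed vials of the identical formulation, thimerosal included, at 4 °C.
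2. Dilute them exactly like the heated samples, and run both together.
3. Fit the samples using only this reference's plateaus and slope.
4. Report percent remaining as 100 × reference EC50/sample EC50.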